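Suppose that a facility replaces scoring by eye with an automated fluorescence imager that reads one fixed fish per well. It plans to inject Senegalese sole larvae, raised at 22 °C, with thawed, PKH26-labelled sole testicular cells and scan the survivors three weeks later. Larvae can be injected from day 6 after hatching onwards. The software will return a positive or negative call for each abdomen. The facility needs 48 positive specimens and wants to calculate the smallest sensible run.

The calculation follows from what must happen for a well to read positive.

1. Start with N injected larvae. Let s be the fraction alive at three weeks, and let q be the fraction of those survivors with labelled cells in the abdomen. The expected number of labelled fish is K = N × s × q.

2. Write p = s × q for the yield per larva injected. Its estimate is K/N. Dividing by the number of occupied wells would estimate q alone and leave out the deaths, so keep the injection count and record survival separately.

3. The imager can only report cells that are present. Fix in Carnoy's solution to avoid fixative autofluorescence, and set the threshold with uninjected siblings. With correct calls, the expected number of positive wells is N × p, just as it would be by eye.

4. The value of p depends strongly on when the larvae are injected. At the onset of metamorphosis, about 10 days after hatching and 5.2 mm at 22 °C, p is roughly 0.25, and survival resembles that of uninjected fish. On day 6, 16 or 20, p is less than half as large, or below about 0.125.

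5. Rearranging gives N = K/p. For 48 positives, injection at onset needs about 48/0.25 = 192 larvae. The obvious choice of starting on day 6 needs more than 48/0.125 = 384. Better optics cannot recover that difference, since it lies in how many fish carry cells.

6. A run of 192 would miss the target about half the time through chance alone. Allowing five larvae per positive gives N = 5 × 48 = 240, with an expected yield near 60.

The facility should inject 240 larvae as metamorphosis begins, rear them at 20 °C alongside uninjected siblings, and book the imager for three weeks later.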